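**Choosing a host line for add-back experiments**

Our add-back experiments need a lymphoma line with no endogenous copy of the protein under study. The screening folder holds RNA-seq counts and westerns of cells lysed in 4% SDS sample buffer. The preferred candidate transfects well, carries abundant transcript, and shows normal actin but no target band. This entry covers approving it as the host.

1. Test extraction before approval, because SDS alone can leave a low expresser looking negative despite normal actin.
2. Lyse equal pellets in sample buffer with and without 300 mM NaCl, including a known expresser as a reference.
3. Sonicate and heat identically, then blot equal cell equivalents together, so that only salt differs. Repeat this, since the benefit is established for just one protein.
4. Reject the host if a band emerges and knockdown confirms its identity. If none appears, record "undetectable under the conditions tested" and proceed.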